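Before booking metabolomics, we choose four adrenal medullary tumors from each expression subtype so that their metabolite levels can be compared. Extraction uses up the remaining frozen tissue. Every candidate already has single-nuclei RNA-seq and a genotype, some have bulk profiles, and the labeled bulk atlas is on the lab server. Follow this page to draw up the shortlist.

1. Subtype candidates from their neoplastic nuclei, since a wrong label wastes irreplaceable tissue. Identify these by markers and inferred copy number, and total their raw counts, omitting all normal populations, including sustentacular cells.
2. Keep a total of all nuclei only as a cross-check. It looks like the natural match to the atlas, but uneven sampling, recovery and RNA content can let normal cells decide the placement.
3. Make each set comparable with the atlas. Quantile-normalize to its log values, then remove each gene's average deviation from what the atlas predicts for those genotypes.
4. Use the atlas's clustering genes and centering, project onto its fixed map, and adopt the neighbors' label, so that subtype definitions stay constant.
5. Compare both totals with existing bulk profiles. Other labs' evidence is mixed, so confirm the choice locally.
6. Settle disagreements in favor of the neoplastic total, noting which normal cells were common. Resample candidates with few tumor nuclei, and shortlist only stable calls, because one misplaced tumor can skew a group of four.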